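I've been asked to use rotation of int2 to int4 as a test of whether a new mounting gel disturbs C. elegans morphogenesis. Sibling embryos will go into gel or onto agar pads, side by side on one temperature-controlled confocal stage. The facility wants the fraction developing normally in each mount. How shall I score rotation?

Temperature differences would be most people's first thought, but the shared stage takes care of those.

I'm more uneasy about certifying something harmless from whichever feature is easiest to see. Appearances can survive an insult that stops a more demanding process. I remember that cultured pancreatic progenitors can carry the expected identity markers while being poor at producing insulin-making cells.

My tempting shortcut is nuclear GFP. But gut nuclei can end up dorsal and ventral without their cells turning, enough to disguise almost complete failure in netrin mutants. I don't know whether a gel would produce that mismatch. If it did, I'd approve a harmful mount.

So I'll use intestinal and general membrane reporters in two colours, and reslice stacks at 395–440 minutes, confirming that window on agar. The ventral neurons and dorsal hypodermis will give me the midlines. Both boundaries must move the same way, leaving one cell dorsal and one ventral. I'll track the right cell every eight minutes from before rotation, and call only clockwise turns, seen from the anterior, normal.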